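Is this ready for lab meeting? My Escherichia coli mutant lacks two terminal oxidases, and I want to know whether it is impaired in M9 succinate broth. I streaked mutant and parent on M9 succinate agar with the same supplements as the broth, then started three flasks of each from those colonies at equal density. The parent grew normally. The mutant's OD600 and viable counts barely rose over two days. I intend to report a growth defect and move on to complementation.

Yes, go ahead. A respiratory mutant's failure in broth can mislead when the inoculum comes straight from a different medium, such as rich blood agar ahead of a defined liquid. In that case, you would first try a passage on a solid version of the broth. Your colonies already grew on M9 succinate with matching supplements, and the parent had the same history, so another plate would add nothing. Report a defect in this broth under your incubation conditions, and use complementation to test whether the deletions are responsible.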